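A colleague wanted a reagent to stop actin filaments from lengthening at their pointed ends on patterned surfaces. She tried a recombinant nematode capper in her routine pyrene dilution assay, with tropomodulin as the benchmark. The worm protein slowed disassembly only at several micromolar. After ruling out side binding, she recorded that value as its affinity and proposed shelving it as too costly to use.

Shelving it is premature. She needs to block addition but measured loss, and excluding side binding does not turn that midpoint into an affinity. At least one capper family blocks growth at roughly a hundredth of the protective dose, though hers may differ. She should preincubate barbed-end-capped seeds with each protein, from a few nanomolar upward, then supply 2 µM pyrene-labeled actin. Plotting initial slopes, relative to untreated seeds, against dose will reveal the concentration giving half-maximal inhibition. Comparing that value with tropomodulin's should decide which reagent she keeps.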